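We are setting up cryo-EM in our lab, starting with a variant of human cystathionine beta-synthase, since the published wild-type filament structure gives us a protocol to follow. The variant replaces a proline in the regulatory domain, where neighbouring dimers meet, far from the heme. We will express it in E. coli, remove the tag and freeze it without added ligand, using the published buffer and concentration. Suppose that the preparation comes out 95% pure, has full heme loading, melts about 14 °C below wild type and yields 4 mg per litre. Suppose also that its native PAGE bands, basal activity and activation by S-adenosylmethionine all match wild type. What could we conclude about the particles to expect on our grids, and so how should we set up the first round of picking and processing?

The obvious expectation is wild-type filaments, but that depends on whether these checks could pass in a protein that polymerises poorly.

Purity and yield show that there is usable material. Full heme loading and normal activity argue against gross misfolding, but chiefly report on the catalytic core. Activation by S-adenosylmethionine shows that the regulatory domain works, yet dimers can be activated too. None of these requires a filament.

Native PAGE is the best evidence for preserved assembly, and argues against complete conversion to dimers if wild-type oligomers are resolved. However, long filaments may fragment or fail to enter a gel, so matching bands could conceal different length distributions. The gel also differs from the grid in buffer, concentration and exposure to an air-water interface.

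The 14 °C drop in melting temperature does not imply unfolding during cold preparation, nor prove that the interface is broken. It does show that the substitution has a structural cost, and the residue lies where dimers join. Weakened contacts are therefore a real risk, and copying the published conditions does not remove it. Filament tracing or wild-type templates could then select a filamentous minority and give a convincing map while overlooking most of the protein.

Folded, active dimeric units can be expected with good confidence, and some higher assembly is likely, but whether long filaments dominate remains open. The first round should therefore use a small screening dataset, with visual inspection of micrographs, template-free blob picking sized to cover dimers and short oligomers, and reference-free 2D classification at small and large box sizes. Ab initio reconstruction should use several classes with no imposed symmetry, and helical processing should follow only for classes showing a repeat. The one precaution is to freeze wild type alongside, so that missing filaments can be attributed to the variant or to a new laboratory's grid preparation.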